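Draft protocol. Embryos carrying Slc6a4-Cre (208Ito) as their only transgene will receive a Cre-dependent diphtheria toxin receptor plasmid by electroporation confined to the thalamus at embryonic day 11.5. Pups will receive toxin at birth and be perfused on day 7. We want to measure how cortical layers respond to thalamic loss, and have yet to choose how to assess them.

Comments. Using a marker to define a target in immature tissue raises the possibility that other cells share it. Neurofilament-M, for example, is a ganglion cell stain that temporarily marks other neuronal precursors in chick retina. This driver similarly labels layer 6 at birth but not on day 7. With an inherited receptor allele, about half of that layer's Tbr1-positive neurons are lost, probably directly, despite a negative endpoint reporter.

Direct killing, however, requires the receptor gene as well as Cre. Here only thalamic cells receive that gene, so cortical Cre has nothing to switch on. An ordinary endpoint comparison will do.

1. Give toxin to electroporated Cre-positive and Cre-negative littermates.
2. Confirm the thalamic lesion on day 7.
3. Count each cortical layer in fixed-width strips, and express it as a percentage of control.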